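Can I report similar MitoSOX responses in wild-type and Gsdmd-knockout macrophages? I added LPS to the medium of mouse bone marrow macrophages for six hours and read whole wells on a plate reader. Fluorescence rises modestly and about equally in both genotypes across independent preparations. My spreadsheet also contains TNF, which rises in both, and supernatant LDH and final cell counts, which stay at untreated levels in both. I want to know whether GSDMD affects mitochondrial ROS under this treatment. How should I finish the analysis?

Yes, the ordinary comparison is appropriate. Equal whole-well readings become misleading when one genotype undergoes pyroptotic rupture and loses cells that would have contributed signal. That is when you would add a 5 mM glycine arm to suppress lysis while preserving GSDMD pore activity. Your LDH stays at baseline and your counts are steady, so there is no unequal loss to correct. This fits your treatment, since extracellular LPS alone generally primes these cells without causing pyroptosis. Glycine would add little.

You can finish as follows.

1. Confirm that the genotypes were stained and read identically. A suitable procedure is 2 µM MitoSOX for 30 minutes at 37°C, followed by a gentle wash and measurement in imaging buffer at 510/580 nm.
2. Subtract the cell-free blank from every reading, and average the technical replicates within each preparation.
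3. Inspect the untreated values for a baseline difference between genotypes. Then divide each LPS value by the untreated value from the same genotype and preparation.
4. Compare those fold changes using independent preparations as the replicates. If the genotypes were run side by side each time, a paired test on log fold changes is reasonable.
5. Report the wild-type to knockout ratio with its confidence interval. A nonsignificant test alone does not show equivalence, whereas the interval tells readers how large a difference remains plausible.
6. Include the usual probe controls if you have not already done so. MitoTEMPO at 20 µM, added an hour before LPS, should reduce the rise, and microscopy should show mitochondrial staining without prominent nuclear fluorescence.

Show the LDH values and cell counts beside the ROS plot. Provided the interval is reasonably narrow, you can conclude that GSDMD makes no large contribution to the MitoSOX response after six hours of extracellular LPS. Keep the claim to that treatment and time, because inflammasome activation is a separate question.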